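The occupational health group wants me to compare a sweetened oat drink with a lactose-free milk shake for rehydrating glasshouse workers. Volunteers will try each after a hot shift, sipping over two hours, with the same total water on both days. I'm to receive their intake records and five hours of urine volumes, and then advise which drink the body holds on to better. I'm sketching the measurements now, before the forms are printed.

Those forms would let me calculate (intake − urine)/intake, which treats any water leaving in stool as retained. A drink that shifted losses from bladder to bowel would look better than it is.

I know that flavoured milk is partly malabsorbed, sometimes with diarrhoea, in mildly dehydrated runners who drink it fairly quickly in temperate conditions. Oat drinks, lactose-free shakes and slow sipping after hot work are open cases. I can't assume the same happens, and I can't assume that removing lactose prevents it. I'll have to look.

I'll add space for each bowel movement over the same five hours, with its consistency and approximate mass, and an explicit zero for none. Then I'll take each worker's difference between drinks in urine and in stool, and average both. Without those entries I could quote retention only as an upper bound.

If the lower-urine drink brings little extra stool compared with the urine it saves, I'll recommend it. If the amounts are comparable, I'll subtract measured stool water if the lab can provide it, and otherwise report the ranking as unresolved.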